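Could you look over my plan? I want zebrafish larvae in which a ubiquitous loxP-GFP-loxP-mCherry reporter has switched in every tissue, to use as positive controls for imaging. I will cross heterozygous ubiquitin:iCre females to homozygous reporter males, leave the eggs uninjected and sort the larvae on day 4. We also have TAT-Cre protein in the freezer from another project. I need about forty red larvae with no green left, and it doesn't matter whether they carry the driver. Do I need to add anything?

Your cross is enough as it stands. Patchy switching is a real concern when Cre is supplied as injected protein in the small amounts used for mRNA. With TAT-Cre, 100 pg gives no detectable recombination and 0.5 ng gives mostly mosaics, so an injection would call for 1–2 ng into the cell and a dose check for your batch. I would also expect less reliable conversion if the driver came from the father.

Your Cre comes from the mothers, however. A ubiquitous driver female supplies it to her eggs, and her reporter offspring convert fully, including those that do not inherit the driver. Your homozygous males give every embryo a reporter copy, so you can draw on the whole clutch.

Collect the eggs as usual and remove dead or malformed embryos on day 1. On day 4, check both channels and choose larvae that have lost GFP, since red fluorescence alone would not exclude a mosaic. Leave the protein in the freezer, set up the cross and keep forty red-only larvae.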